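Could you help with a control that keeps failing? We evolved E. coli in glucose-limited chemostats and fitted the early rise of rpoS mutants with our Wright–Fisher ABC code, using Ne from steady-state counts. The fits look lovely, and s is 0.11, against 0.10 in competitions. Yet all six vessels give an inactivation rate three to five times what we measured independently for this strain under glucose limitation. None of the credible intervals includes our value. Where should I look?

Look first at the Wright-Fisher model itself. It omits overlapping generations, nutrient-dependent growth and startup, and with s near 0.1 it can inflate chemostat rates severalfold even with the right Ne. The rate absorbs timing errors while leaving the slope and fit intact.

The size of this bias in your setup is uncertain, so simulate your chemostat from inoculation with your measured rate μ and s, and run the trajectories through your code. If the excess and missed intervals reappear, refit with the chemostat model or divide by the simulated excess.

If a gap remains, I'd check these in order:

- Mutants may have come with the inoculum, especially if all six vessels shared a starter or it sat in stationary phase. A starting frequency f0 inflates the rate to roughly μ + s × f0, so 20 to 40 times μ is enough. Fix μ at your measured value, fit f0, and see whether it is plausible. Iodine or catalase screening of frozen samples will catch a jackpot but miss very rare mutants.
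- Your clock may start late. Selection can act before steady state, and 11 to 16 uncounted generations would explain everything. Also check doublings versus volume changes, a factor of 1.44.
- Ne may be too small. Confirm that you used cells per vessel rather than per mL. If Ne × μ is already well above one, this hardly matters.
- The assays may count different things, so sequence rpoS in a dozen scored isolates.

For the next run, start each vessel from a separate fresh colony, keep precultures short and exponential, and sample at inoculation and pump start. Include the preculture in your simulations, because the sweep alone barely separates f0 from μ.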